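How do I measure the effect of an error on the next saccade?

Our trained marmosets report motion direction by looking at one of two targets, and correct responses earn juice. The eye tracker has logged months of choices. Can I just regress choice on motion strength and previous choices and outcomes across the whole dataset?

Separate engagement states first. Spells of looking at one target regardless of motion generate repeated errors, so pooling can make switching look like repetition. Suspect this if error weights stay positive across lags or repetition rises with successive errors.

Fit a hidden Markov model with logistic stimulus and bias weights per state, comparing one to four states on held-out sessions. Run your main regression on trials with over 0.8 probability of a stimulus-driven state, retaining the original lags. Evidence for reversal is limited, so check against identically processed simulations with state changes but no history effects.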